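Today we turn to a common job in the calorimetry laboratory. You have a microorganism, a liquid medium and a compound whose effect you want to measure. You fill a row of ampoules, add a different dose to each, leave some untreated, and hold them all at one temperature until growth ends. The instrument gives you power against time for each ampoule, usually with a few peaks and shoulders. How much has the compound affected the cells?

Most of you would measure the early exponential rate. But cells pass through several metabolic phases, and the first need not be the sensitive one. That early rate also depends on two things, how fast cells can grow and how well nutrient saturates them. Push those in opposite directions and you may see nothing. We need both numbers, for every phase.

Begin by changing the horizontal axis from time to accumulated heat, H. Lags vanish, and exponential growth becomes a straight line. Use the peaks and shoulders to mark off phases. They follow one another, so do not sum them, and never restart H at zero. Set aside transitions and the stressed tail.

Within a phase, write the power as P = r0·H·(H0 − H)/(H0 − H + Hf). We call r0 the maximal rate, H0 the heat at which nutrient would run out, and Hf the half-saturation constant. A big Hf means poor apparent affinity. If the inoculum matters, add its heat equivalent to that first H.

To fit, find the summit, (Hm, Pm), and try values of s between 0.5 and 1. Each gives you H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Choose the closest fit, then nudge the summit and fitting range and repeat. You want residual scatter under roughly 1.5% of peak power, and the first phase should start with slope r0·H0/(H0 + Hf). If s approaches 0.5, you cannot tell rate from affinity. If a phase peaks before half of H0, don't force it.

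Finally, map each phase using x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, connecting the doses in order. Untreated cells sit at (0.5, 0.5). Straight down is slower maximal growth, toward the origin is weaker affinity, and sideways is compensation. Give both coordinates, and say which phase and quantity any IC50 concerns.

This map proves no mechanism, and its evidence covers only two metals, so test it against your own replicates.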